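Can a result replicate beautifully and still depend on how you measured it? Neuroscientists ask which layer of an artificial network best matches a brain region's response to sounds. Their answer holds across listeners but changes with the scoring metric, because one metric reweights the network's features and another doesn't. Recruiting more listeners leaves that choice untested.

I thought of this over your proposal.

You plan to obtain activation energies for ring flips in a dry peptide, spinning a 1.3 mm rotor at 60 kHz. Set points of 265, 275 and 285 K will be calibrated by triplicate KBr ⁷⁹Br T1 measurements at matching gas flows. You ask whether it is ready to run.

Not yet. Your triplicates are the listeners and T1 is the metric, so any distortion of its scale survives them all. Here T1 can exaggerate a span by half, even while tracking the set points, which would lower your barriers by about a third. It can also differ from the KBr shift thermometer by roughly 10 K. The reason is unknown, and not every lab sees this, so check our probe.

Record the shift too, anchored at a known temperature under slow spinning and corrected for drift. Then run sealed methanol under your experimental conditions. Use its temperatures if either KBr span agrees within 1–2 K, and report the discrepancies.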